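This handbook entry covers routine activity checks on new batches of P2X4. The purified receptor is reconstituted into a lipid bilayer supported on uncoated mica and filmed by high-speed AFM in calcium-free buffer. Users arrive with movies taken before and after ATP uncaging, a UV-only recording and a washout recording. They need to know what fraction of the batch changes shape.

1. Confirm what holds the receptors. Direct attachment to polylysine can make them seem slow or inactive, possibly by restricting movement or sequestering ATP. These receptors sit in a bilayer with no such coating, so keep the preparation and score the movies as usual.
2. Mark every clearly resolved receptor in the baseline frames. Choosing particles before viewing their responses prevents you from favoring those that develop lobes.
3. Follow each receptor to the same time after uncaging, such as one minute, and record whether it has become three-lobed. A common time makes batches comparable.
4. Inspect the images without imposing symmetry, which can create apparent lobes. Check that the lobes travel together, because neighboring particles can resemble one receptor.
5. Divide the number that changed by the number followed, and list any lost particles separately. This gives the responding fraction and shows how complete the tracking was.
6. Verify that UV alone produces no change and that washout reverses the response. These controls distinguish an ATP effect from damage by light or the tip.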